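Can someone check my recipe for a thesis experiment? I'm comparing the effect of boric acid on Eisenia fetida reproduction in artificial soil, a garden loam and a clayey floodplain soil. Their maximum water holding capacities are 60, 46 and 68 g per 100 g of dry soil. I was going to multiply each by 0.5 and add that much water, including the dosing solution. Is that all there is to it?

Soils at the same fraction of capacity can hold their water at vastly different suctions, and suction governs what worms can use. The standard 40–60% suits artificial soil, but your clayey soil could be near −1,600 hPa even at 60%, too dry for breeding. Match all three at about −40 hPa (pF 1.6) instead. Start spare vessels at 55% for artificial soil, 70% for loam and 75% for clay, wait two days, and adjust by tensiometer. Natural soils may end up around 65–80%. Few soils underpin this target, so compare your control counts too.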